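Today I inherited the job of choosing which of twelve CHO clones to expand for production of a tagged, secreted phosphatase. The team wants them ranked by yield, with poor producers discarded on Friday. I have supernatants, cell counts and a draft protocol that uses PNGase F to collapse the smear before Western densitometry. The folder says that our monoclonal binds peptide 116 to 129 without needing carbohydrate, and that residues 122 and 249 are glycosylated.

The ranking only works if band intensity follows protein amount, and site 122 puts that in doubt. PNGase F will turn it from asparagine into aspartate right inside the epitope. Even an antibody that needs no carbohydrate may then stop binding. Any remaining signal could come from molecules that were never glycosylated there or escaped digestion, so I might discard our best producer.

Before ranking anything, I will split some purified phosphatase into mock, EndoH and PNGase F reactions. I will examine each by total-protein stain, monoclonal blot and tag blot, after confirming that the tag is far from the glycans. The gel also gets an enzyme-only lane. EndoH spares the asparagine and may keep the signal, though it will do little to tighten a smear of complex glycans.

If the monoclonal fades while the stain and tag hold, I will rank clones by tag signal within its linear range, normalized to cell count and collection time. Precedent is limited, so the antibody may pass. No clone gets discarded before I have checked.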